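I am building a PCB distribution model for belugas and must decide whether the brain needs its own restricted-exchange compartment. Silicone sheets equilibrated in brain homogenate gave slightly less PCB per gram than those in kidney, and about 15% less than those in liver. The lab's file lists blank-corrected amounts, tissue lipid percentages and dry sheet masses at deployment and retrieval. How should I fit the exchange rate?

Hold off fitting, because lipid absorbed by the sheets could explain that deficit. It adds PCBs to extracts unevenly: brain tends to contribute about half as much lipid as the leaner kidney, so neither lipid percentages nor a common factor will fix it. That pattern is tentative, so use your recorded masses.

For every sheet, take f = (retrieval mass − m)/m, where m is deployment mass. Recalculate concentration as amount/[m(1 + Kf)], with K the congener's lipid/silicone partition coefficient (failing that, 23). Consider restricted exchange only if brain remains consistently lower within animals.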